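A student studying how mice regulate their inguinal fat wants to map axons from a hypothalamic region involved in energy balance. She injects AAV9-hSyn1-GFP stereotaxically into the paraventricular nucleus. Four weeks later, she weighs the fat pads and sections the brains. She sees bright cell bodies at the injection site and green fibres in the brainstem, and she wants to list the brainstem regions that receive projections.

**1. When is hSyn1 a doubtful choice in adipose research?**

With systemic AAV9, it can miss tyrosine hydroxylase-positive and CGRP-positive axons within inguinal fat. EF1α is preferable there, although findings vary between labs and need checking by co-staining.

**2. Does that concern apply to her images?**

No, because she injected the brain directly and is imaging central neurons, where hSyn1 is well established. The fat is only weighed.

**3. How should she proceed?**

She should keep her vector, verify injection placement and spread, and map the fibres against an atlas as usual.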